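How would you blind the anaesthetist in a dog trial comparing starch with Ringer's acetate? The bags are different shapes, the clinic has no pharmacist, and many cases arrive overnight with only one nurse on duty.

I'd use sealed, consecutively numbered kits, made up in daytime by someone with no role in anaesthesia or outcome assessment. The night nurse then just takes the next kit.

- Have that person follow a randomisation list with varying block sizes and seal each unopened bag inside an identical rigid, opaque box with a hanger. Soft sleeves give the shape away.
- Match the kit weights and mask the ports, leaving them accessible for spiking at the time of use.
- Give both fluids through identical sets and a pump, with the same ml/kg bolus, rate and ceiling, set by the starch dose limit. Agree open-label rescue treatment beforehand.
- Cover the drip chamber if foaming gives the starch away, and keep the pump's air detector on.
- Attach a sealed, opaque code-break envelope for emergencies, and have used kits returned unopened.

If the bags can't be disguised, have the nurse open the allocation envelope out of sight and draw the fluid into identical 50 ml syringes. This works well for small dogs, but the nurse must then stay out of dosing decisions and scoring. Avoid decanting in advance because of the contamination risk.

Try a few dummy kits on staff first. During the trial, record the anaesthetist's guess after each case, and keep outcome assessors blinded too, since the haemodynamic response may offer clues.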